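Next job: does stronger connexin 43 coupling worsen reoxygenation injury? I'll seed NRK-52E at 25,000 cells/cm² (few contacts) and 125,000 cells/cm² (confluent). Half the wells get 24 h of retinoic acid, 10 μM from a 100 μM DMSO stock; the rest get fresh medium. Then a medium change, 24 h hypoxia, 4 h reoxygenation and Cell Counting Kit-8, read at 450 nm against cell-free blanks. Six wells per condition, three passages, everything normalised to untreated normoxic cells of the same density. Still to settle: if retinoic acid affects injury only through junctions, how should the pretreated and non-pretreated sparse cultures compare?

My sparse cells have few neighbours to couple with, so a purely junctional effect should leave pretreated and non-pretreated cultures about equally injured. Growth will create some contacts before hypoxia, which I can check under the microscope, but coupling should remain well below that at confluence.

That prediction assumes retinoic acid is the only difference, though. Getting 10 μM from a 100 μM stock is a tenfold dilution, so my pretreated wells would spend 24 hours in 10% DMSO while the others get plain medium. That is a hundred times the usual 0.1%, and enough to arrest growth and kill or detach many cells. Changing the medium won't bring them back, and normalising to untreated normoxic cells would count their loss as reoxygenation injury.

As written, then, I expect the pretreated sparse cultures to read much lower, even if retinoic acid itself acts only through junctions. I'll make a 10 mM stock, give the comparison wells the same 0.1% DMSO, and normalise each arm to its own normoxic wells. Only then should the two sparse groups show about the same injury.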